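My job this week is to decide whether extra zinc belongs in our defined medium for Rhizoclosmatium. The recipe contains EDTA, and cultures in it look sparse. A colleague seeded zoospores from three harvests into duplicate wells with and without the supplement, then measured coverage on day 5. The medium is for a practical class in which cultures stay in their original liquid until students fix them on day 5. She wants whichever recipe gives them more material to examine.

I should first settle what low coverage would mean for this decision. With a chelator present, area can hide a benefit of metal, because spores that are alive but stalled look much like dead ones. When the question is survival, that calls for a change to plain medium and another measurement about four days later.

These cultures, however, will be fixed on day 5 in the liquid they started in. A spore that could have recovered later gives the students no more growth than one that died. Growth during exposure is exactly what my colleague needs, and she has already measured it.

I will therefore use the existing images. After checking that the outlined objects are cells and not precipitate, I will subtract unsupplemented coverage from supplemented coverage within each harvest. I will estimate the overall difference and its interval with a beta mixed model, using zinc as a fixed effect and harvest as a random effect. If the gain is consistent and large enough to help the class, I will recommend the supplement.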